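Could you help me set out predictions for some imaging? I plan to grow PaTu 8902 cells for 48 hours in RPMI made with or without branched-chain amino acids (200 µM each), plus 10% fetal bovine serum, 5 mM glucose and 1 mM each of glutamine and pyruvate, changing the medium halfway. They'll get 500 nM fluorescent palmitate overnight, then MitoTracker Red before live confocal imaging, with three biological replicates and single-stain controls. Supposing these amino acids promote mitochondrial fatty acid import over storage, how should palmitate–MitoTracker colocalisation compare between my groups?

The detail that matters is your 10% serum. Unless it is dialysed, it will supply roughly a few tens of micromolar of each branched-chain amino acid, replenished when you change the medium at 24 hours. Your deprived cells will therefore be strongly restricted but will still have some supply.

That bears on whether two days without three added essential amino acids could simply wreck the cells. To mislead you, the treatment would have to cause widespread death or depolarise mitochondria enough to spoil MitoTracker loading. That is unlikely here. Serum and protein recycling provide amino acids for maintenance, while glucose, glutamine and pyruvate remain available to fuel respiration in both groups. I would expect slower growth, with living cells and mitochondria that still stain.

On your hypothesis, then, **palmitate–MitoTracker colocalisation should be higher with branched-chain amino acids and lower without them**. Supplemented cells should show more palmitate signal following the mitochondrial network. Restricted cells should hold more of it in bright, round, MitoTracker-negative puncta, consistent with lipid droplets. Expect partial overlap in both groups, since overnight labelling also puts the probe into other membranes and stored lipid.

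For the numerical prediction, the fraction of palmitate signal within the mitochondrial mask (Manders' coefficient) should fall with restriction, as should Pearson's correlation. Measure these per cell with identical acquisition settings, and compare the groups using the means from your three biological replicates.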